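A small peak, exactly where spliced bZIP60 should run, appears even when PCR is given only unspliced template of this plant gene. A double hairpin probably trips up the copying. The peak is reproducible, and I would have taken it for a little real splicing.

I have also been reading about libraries that capture the starts of RNAs. The copying primer can yield byproducts that pass for true tags, possibly because the enzyme runs to the primer's end and jumps to another template. Both methods seem to do an extra reaction on whatever is susceptible, then report its product.

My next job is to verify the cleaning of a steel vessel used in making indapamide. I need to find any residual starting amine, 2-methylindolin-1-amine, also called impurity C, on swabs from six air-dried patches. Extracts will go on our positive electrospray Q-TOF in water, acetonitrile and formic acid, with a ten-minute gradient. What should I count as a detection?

I too will be putting something susceptible through a reactive step. My equivalent of the hairpin or free primer end is an easily oxidised ring, and the ion source may stand in for the enzyme, though the change could happen in solution. If signal drains from the calculated mass, I could declare a dirty vessel clean. But whereas those artifacts are subtracted or blocked, mine may carry most of the signal, so I should use it.

The little that is known says this amine appears chiefly as [M+H−2H]⁺. I will extract 147.0917 ± 0.003, with 149.1073 as support that I won't demand near the detection limit, and test both in spiked swab extract. Protonated 2-methylindol-1-amine, the oxidation product, shares the lighter ion's formula. I will therefore run both standards and count a peak as the starting amine only when its retention time matches.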